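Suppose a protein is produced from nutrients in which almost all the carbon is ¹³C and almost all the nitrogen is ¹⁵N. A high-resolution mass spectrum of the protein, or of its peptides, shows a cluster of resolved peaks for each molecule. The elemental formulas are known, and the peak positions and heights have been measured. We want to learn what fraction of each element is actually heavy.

Begin with a molecule in which every carbon and nitrogen is heavy. Its mass is the unlabeled monoisotopic mass plus 1.0033548 Da per carbon and 0.9970349 Da per nitrogen.

Each remaining light atom moves the molecule down about one dalton, whichever element it belongs to. Peak heights thus mainly reveal the total shortfall. The division between elements appears mainly in peak positions, because the two shifts differ by 6.3 mDa, about 3 ppm at 2 kDa. Separating the enrichments consequently takes 1 ppm accuracy in both measurement and simulation.

Merely editing the abundances in MATLAB's isotopicdist may fail that requirement. Near full enrichment, its errors can exceed 5 ppm for peptides and 15 ppm for proteins, outweighing those of a good instrument. Fourier settings intended for natural abundance are the likely cause, but the evidence is limited and supports no fixed correction.

Instead, derive the positions directly. When two independent fragments join, their probabilities p and q multiply, and their masses m₁ and m₂ add. Summing over all pairs with the same nominal mass gives the abundance P = Σpq and centroid M = Σpq(m₁ + m₂)/P. Combine atomic distributions successively, pruning negligible terms. This is what emass does.

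Two checks follow. At 100%, the output must reproduce the fully labeled mass well within 1 ppm. At the working enrichment, its mean must equal the summed abundance-weighted atomic masses.

Now simulate a grid of enrichment pairs, refined to 0.1 percentage point. Normalize simulated and measured maxima to 100, pair peaks within 1 ppm, and count missing observations as zero. Wrong positions then raise RMSE = √mean[(simulated − observed)²]. Seek a compact interior minimum below about 10, preferably using large, intense peptides.

Matching at 2–5 ppm leaves a valley of false solutions, so less accurate data require fixing one enrichment independently. Finally, the derivation assumes uniform labeling. Excess width or a surplus low-mass tail suggests a mixture and calls for reporting a range.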